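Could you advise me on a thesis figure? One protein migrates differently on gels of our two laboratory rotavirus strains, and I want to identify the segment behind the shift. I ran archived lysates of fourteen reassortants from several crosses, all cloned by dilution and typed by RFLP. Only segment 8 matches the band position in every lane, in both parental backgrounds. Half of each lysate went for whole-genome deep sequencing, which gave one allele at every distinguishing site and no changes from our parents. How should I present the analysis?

You can present this as a straightforward segregation analysis.

Assignments of this sort become doubtful when a few restriction sites are the only evidence of what a tube contains. A dilution clone may descend from more than one particle, leaving two versions of a segment where the digest reports one. It may also have acquired a substitution that moves a band. In that position, I would ask for sequence from the tested material and a repeat with newly purified clones. Your split lysates already answer both concerns, because the reads describe exactly what you loaded, and your separate crosses agree. There is no reason to clone them again.

Make a table with a row for each reassortant, eleven columns for segment origin, and a final column for band position. Under each segment, count the rows in which its origin disagrees with the band. Place the gel beside it, with both parental lanes visible, and point out the reciprocal combinations. Describe the sequencing in your methods, and state that the mobility difference segregates with segment 8.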